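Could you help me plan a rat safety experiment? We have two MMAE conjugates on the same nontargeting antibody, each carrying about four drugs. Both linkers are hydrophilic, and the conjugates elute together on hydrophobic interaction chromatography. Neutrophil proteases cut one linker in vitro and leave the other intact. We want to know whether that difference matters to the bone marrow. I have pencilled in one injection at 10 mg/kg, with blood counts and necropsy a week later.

Extend this to four weekly doses and draw your conclusion from days 22 to 29. Marrow injury in the first week appears mainly to reflect hydrophobicity and nonspecific uptake, which your conjugates should share. Injury related to cleavage seems to build with repeated dosing. Your draft could therefore show two healthy groups even if one linker is considerably safer.

1. Confirm that drug loading and antibody exposure match. To compare nonspecific binding, incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then measure high-molecular-weight species by size-exclusion chromatography.
2. Assign five or six rats each to vehicle and the two conjugates. Three per group leaves little margin unless the effect is large.
3. Give 10 mg/kg intravenously on days 1, 8, 15 and 22.
4. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 28 or 29. Specify the late comparison between conjugates as primary. Add day 5 if you want to catch a transient dip.
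5. Necropsy on day 29, grading myeloid and erythroid cellularity in sternum and femur.
6. Measure unconjugated MMAE if you can. Higher levels with the cleavable linker are an expected result of cleavage, even when antibody exposure matches.

Counts that start alike and later fall further with the cleavable linker support cumulative injury from cleavage, provided histology agrees. If day 8 shows nothing, continue at the same dose. If it shows a large gap, recheck binding and clearance. If both conjugates severely deplete the marrow, lower the dose. Should money be short, omit interim necropsies and protect all four injections.

The evidence for this schedule is thin, and the minimum number of doses is unknown, so use your serial counts to see when any gap opens. The result will not identify which protease acts or where.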